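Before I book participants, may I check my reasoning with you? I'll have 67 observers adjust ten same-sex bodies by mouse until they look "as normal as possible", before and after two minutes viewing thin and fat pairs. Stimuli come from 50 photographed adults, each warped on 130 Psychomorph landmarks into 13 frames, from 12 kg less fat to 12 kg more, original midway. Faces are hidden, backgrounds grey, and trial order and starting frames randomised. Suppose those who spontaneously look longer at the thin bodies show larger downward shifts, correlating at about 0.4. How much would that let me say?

Let's draw the proposed chain: looking longer at thin bodies gives more exposure to them, adaptation recalibrates what looks normal, and the chosen body becomes thinner. Your supposed correlation runs in the direction that this predicts.

First we should ask whether people are judging size at all. If warping looked artificial, they could satisfy "normal" by hunting for the untouched photograph. To spoil the result, that cue would have to be clear in the frames near the middle, where most choices will fall. Those frames are only 2 kg apart, the warps are smooth, and hidden faces and grey backgrounds remove the most obvious signs of distortion. The original is also the same frame before and after, so hunting for it would pull shifts towards zero. It offers no good reason for people who look at thin bodies to move further downwards, and we can set it aside.

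Next we should ask who chooses to look at thin bodies. Those observers might be more dissatisfied with their own bodies or already prefer thinner ones. Subtracting the baseline removes a fixed preference, but it doesn't remove a difference in how readily people shift. Since gaze is spontaneous, this limits the causal claim, although it leaves the association intact. We can also predict the final setting from gaze with the baseline as a covariate, to check that starting position isn't responsible.

So we could say that observers who look more at thin bodies show a larger shift of perceived normality towards thinness, as attention-dependent adaptation predicts. With 67 people, a correlation of 0.4 has a 95% interval of roughly 0.18 to 0.58 and accounts for about 16% of the variance. That is a sound result, and you can book participants on that basis. To claim that looking causes the shift we would need to assign where people look, and lasting effects on body image would need a follow-up.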